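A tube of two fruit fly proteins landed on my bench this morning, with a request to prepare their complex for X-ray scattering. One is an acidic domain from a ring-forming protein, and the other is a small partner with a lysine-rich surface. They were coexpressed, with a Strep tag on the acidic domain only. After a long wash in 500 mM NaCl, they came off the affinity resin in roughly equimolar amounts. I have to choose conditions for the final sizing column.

Most people would start with HEPES and 150 mM NaCl, and I see only one reason to hesitate. When a pair depends on a weak attraction between opposite charges, particularly after removal from a larger assembly, salt and dilution can separate it on the column. Such a pair may need as little as 5 mM NaCl.

That does not describe my sample. The untagged partner stayed with the tagged domain through a long wash in 500 mM NaCl, which would have carried it away if the contact were so easily screened. Whatever their surface charges suggest, these proteins hold together in salt. Stripping it out would risk aggregation and losses on the resin for no benefit.

I will equilibrate in 20 mM HEPES, 150 mM NaCl, pH 7.2, spin the sample, and inject it as usual. Then I will check for both bands across the peak, pool the central fractions, and save some running buffer for the scattering blank.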